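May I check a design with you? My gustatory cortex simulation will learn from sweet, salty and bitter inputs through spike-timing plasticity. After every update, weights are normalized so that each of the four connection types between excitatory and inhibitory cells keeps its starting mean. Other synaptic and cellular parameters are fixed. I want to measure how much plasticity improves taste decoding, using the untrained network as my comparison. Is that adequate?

It is adequate. An untrained baseline becomes a problem when plasticity shifts the excitation/inhibition balance. In simple simulated classification, stronger inhibition alone can then provide nearly all the gain, and one needs a random network rescaled to the final balance before crediting learned connectivity.

Your normalization holds every connection type's mean strength at its initial value. With decay times and resting and reversal potentials also fixed, the final inhibitory-to-excitatory ratio equals the initial one. The rescaling factor would be exactly one, so your untrained network is already the matched control.

Run it with plasticity off, and give it the same taste inputs as the trained network. Fit a separate readout to each network's responses, and score trials that were withheld from fitting. Repeat across several seeds, calculating the trained-minus-untrained accuracy for each, and report the mean difference and its spread.

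Describe any reliable improvement as an effect of plasticity at unchanged mean synaptic balance, and go ahead with the two-network comparison you planned.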